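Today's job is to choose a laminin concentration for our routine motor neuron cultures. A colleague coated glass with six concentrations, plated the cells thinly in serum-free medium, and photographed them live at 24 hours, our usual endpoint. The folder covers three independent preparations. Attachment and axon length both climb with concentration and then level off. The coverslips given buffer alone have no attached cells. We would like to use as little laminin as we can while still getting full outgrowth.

Before trusting a coating series, I ask what the glass does by itself. It can support attachment and axons even in thin, serum-free, one-day cultures, apparently through proteins the cells release. When that happens, the zero-dose control grows well and differences between doses get buried. Measuring density dependence then calls for a polyethylene glycol background, with oriented protein tethered to anchors at known spacing.

Here, though, the buffer-only coverslips are empty at the endpoint. There is no background growth to bury anything, and the response rises clearly with dose. Experience with glass varies between labs, so our own blank is the evidence that counts, and I'll keep one in future runs.

The ordinary analysis will do. I'll average within each preparation, plot attachment and axon length separately against coating concentration, and show the variation among preparations. Then I'll pick the lowest concentration at which both readouts are consistently on their plateaus. I'll report it in µg/mL of coating solution, along with the volume and incubation conditions, since that is what people need at the bench.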